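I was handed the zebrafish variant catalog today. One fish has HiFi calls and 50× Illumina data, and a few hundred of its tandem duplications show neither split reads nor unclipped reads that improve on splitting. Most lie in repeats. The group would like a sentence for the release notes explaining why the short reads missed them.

I could blame identical copies, but badly sequenced junctions would look equally empty. Those dominate in humans, and I need to check fish myself.

First I need clean, haplotype-specific long-read consensuses. From each, I'll take all read-sized windows spanning a breakpoint and ask what proportion prefer the reference with the duplication added. Under 0.3 means uninformative, and 0.5 or above means distinguishable.

Then I'll map our Illumina reads to the consensuses and tally exact junction matches, using supported duplications as my baseline. Distinguishable junctions with under five point to poor sequencing. My sentence must wait for both numbers.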